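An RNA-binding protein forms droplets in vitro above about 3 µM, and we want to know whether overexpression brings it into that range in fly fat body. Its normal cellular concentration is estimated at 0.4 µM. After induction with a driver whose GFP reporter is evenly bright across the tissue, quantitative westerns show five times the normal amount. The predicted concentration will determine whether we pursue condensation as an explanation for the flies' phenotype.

Start with what enters the lysate. Take N similarly sized cells, each with baseline amount a. After induction, a fraction f holds Ra per cell, and the remainder holds ra. The blot ratio is therefore

B = [NfRa + N(1 − f)ra]/(Na) = fR + (1 − f)r.

Rearranging gives R = [B − (1 − f)r]/f.

Thus B alone cannot determine R. Nor does GFP supply f, since a different protein may accumulate in only some cells with an active driver. Obtain f by staining the RNA-binding protein in tissue induced exactly as for the westerns. Count all cells by their nuclei, and score them against uninduced controls in each animal.

If all cells rise together, R = 5, giving 2 µM, below the droplet threshold. If instead f = 0.25 and r = 1, then R = 17, giving 6.8 µM in responders. Multiplying baseline by B would then have wrongly dismissed the hypothesis.

Compare each population with the threshold separately, and vary the staining cutoff. Any unnoticed induction in the dim cells would put the true R below your estimate.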